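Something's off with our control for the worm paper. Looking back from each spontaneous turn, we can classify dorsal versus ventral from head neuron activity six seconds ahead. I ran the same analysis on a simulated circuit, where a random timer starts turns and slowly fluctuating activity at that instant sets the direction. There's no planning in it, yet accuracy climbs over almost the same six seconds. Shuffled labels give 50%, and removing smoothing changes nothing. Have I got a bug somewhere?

Probably not. Your simulation should do exactly this. The activity at the turn sets the direction, and because it fluctuates slowly, its value six seconds earlier is correlated with that deciding value. Accuracy therefore climbs as you approach the turn, without any plan. Shuffling destroys that real relationship, giving 50%, and removing smoothing does nothing because the slowness is in the circuit itself.

To confirm, shorten and lengthen the simulated correlation time, and the ramp should shrink and stretch with it. Then set direction by an independent coin flip. Accuracy before the turn should fall to chance. If it doesn't, look for windows that include the turn or overlap between training and test data.

For the paper, the control has done its job. You can say that direction is decodable looking back six seconds, but that alone shows neither a decision nor a forecast, since alignment supplies the knowledge that a turn is coming. Match the model's turn rate and autocorrelation to your recordings, including indicator kinetics, and show it as the null alongside the data.

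The worm may still have predictive activity. To check, cut past-only windows at regular times throughout crawling, labelled dorsal, ventral or no turn within the next six seconds. Keep natural class frequencies and compare held-out log loss with a model lacking neural activity, scoring direction and timing separately.

To argue for planning, you need something the simulated null fails to reproduce, such as the direction signal becoming more stable before turns than during matched forward crawling. The stronger test is a brief optogenetic perturbation at different lead times, asking whether the original bias recovers. Check head bending too, since ongoing head swings could be your slow variable.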